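When half of a hydrophobic drug disappears from an incubation with liver enzymes, it is easy to read that as half metabolised. Much may have gone by other routes, possibly adsorption, and this loss varies inexplicably between preparations. Measuring the products avoids crediting it to metabolism. More generally, a total cannot be assigned to one contributor just because that contributor interests us.

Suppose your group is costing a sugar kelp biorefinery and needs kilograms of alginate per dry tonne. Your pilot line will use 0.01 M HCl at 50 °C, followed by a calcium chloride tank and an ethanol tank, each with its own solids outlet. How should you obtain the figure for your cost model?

An outlet collects all that precipitates there, and counting it as one product inflates that product. The calcium solids match the missing drug, and their alginate matches the portion truly metabolised. Costing by weight would predict revenue from alginate that is not there. Pharmacologists can run each preparation with metabolism switched off, but you have no equivalent control, so only direct analysis carries over.

Calcium solids from mild acid extracts can be mostly non-alginate, with fucose outweighing mannuronic acid. The overstatement may reach tenfold or more, though the evidence is too thin for a correction factor.

Please send us washed, dried samples and total dry masses from both outlets, because alginate can pass through to the ethanol tank. We will hydrolyse them beside a known alginate and measure fucose, mannuronic acid and guluronic acid. For each outlet, enter solids per dry tonne × summed, recovery-corrected uronic acid fractions × 0.907.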